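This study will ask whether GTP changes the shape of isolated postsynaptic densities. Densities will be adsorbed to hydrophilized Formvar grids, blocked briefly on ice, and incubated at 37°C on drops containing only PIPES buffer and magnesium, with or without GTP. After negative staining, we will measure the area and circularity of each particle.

The analysis will compare the two treatments directly. Extra serum blocking and latex bead controls matter when microtubules are polymerized over Formvar, because they stick to the film and create contacts that resemble binding. These drops contain no tubulin, and the outcome is particle shape, so that background cannot arise. We will photograph random fields, outline particles without knowing their treatment, and average the measurements within each independent preparation. We will keep the single cold block and report paired differences between GTP and buffer, with confidence intervals.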